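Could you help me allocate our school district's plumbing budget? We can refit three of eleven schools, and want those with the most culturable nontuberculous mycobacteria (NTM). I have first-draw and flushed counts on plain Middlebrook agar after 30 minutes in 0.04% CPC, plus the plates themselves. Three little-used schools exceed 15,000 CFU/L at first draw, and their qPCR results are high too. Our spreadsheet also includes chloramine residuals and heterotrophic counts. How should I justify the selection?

Establish what grew before committing the money, because your top three could change. Abundant background bacteria can leave enough CPC survivors to inflate a count tenfold or more, while a cleaner school's modest count may be mostly NTM. Your qPCR cannot vouch for the colonies, as low water use can encourage both groups.

1. Read the heterotrophic column first. Thousands of CFU/mL suggest poor selectivity, and under about 200 is reassuring, though neither is a validated limit.
2. Subculture a random tenth or more of every sample's colonies. Take extra where NTM prove rare, since none among 30 picks still permits about 10%.
3. Run bead-beaten extracts on MALDI-TOF with a mycobacterial library and control. Stain or sequence anything unnamed, and log failed subcultures separately.
4. Multiply each presumptive count by its own ratio of NTM isolates to isolates analyzed. Never share ratios between schools or flush stages.
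5. Rank again, showing both counts, isolate numbers and qPCR.

If a school drops sharply but keeps its high qPCR, leave it under consideration, because competitors may have masked NTM. Resample it with antibiotic-containing medium alongside, checking that medium's recovery.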